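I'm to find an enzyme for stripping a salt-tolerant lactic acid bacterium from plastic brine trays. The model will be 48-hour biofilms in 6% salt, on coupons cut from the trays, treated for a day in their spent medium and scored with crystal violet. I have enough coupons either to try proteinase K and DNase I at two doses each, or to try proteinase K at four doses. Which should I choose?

Whether the test surface represents the equipment is no issue, since the coupons come from the trays themselves. But the four-dose design stakes everything on one target, and assumes that more cutting means less signal. That holds when the cut frees material. When it merely rearranges material, the remainder can bind extra dye, and a finer dose series only describes that effect in more detail.

Here the cutting is proteolysis and the signal is violet on a coupon. If protein isn't the anchor, I could get a rising curve, decide that enzymes make fouling worse, and have no coupons left for one that works.

That is a real prospect with this kind of bacterium. Protease can deepen the staining of its established biofilm, and so can periodate, possibly because the cells spread apart without letting go. I might be tempted to rule out DNase because the film is too old or the medium too salty, but neither is good grounds. Extracellular DNA may be the scaffold at 48 hours, and DNase can bring staining down in 6% salt.

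I'll take both enzymes at two doses. Each gets a control in its full buffer and a cell-free coupon as a blank. I'll photograph before eluting, test the corrected treated-to-control ratios for rises as well as falls, and reserve unstained duplicates for attached cell counts before ranking anything that darkens.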